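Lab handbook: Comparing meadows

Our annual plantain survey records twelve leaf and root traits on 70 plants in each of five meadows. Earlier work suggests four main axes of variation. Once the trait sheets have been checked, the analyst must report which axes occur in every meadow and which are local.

Every meadow has the same trait columns but its own sampling noise. Separate PCAs absorb that noise, so identical axes often miss .95 congruence however you rotate them. Judge sharing through a joint fit.

1. Standardize within meadows, so differences in means and scales cannot drive the axes.
2. Write Xᵢ ≈ Fᵢ[C, Bᵢ]ᵀ, with 4−s common columns in C and s local columns in Bᵢ. This imposes sharing.
3. Initialize C by pooled PCA and Bᵢ from meadow residuals, to begin near a sensible solution.
4. Compute the SVD Xᵢ[C, Bᵢ] = UDVᵀ and set Fᵢ = √70·UVᵀ, which keeps scores uncorrelated with unit variance.
5. Regress all plants' traits on common scores for C, and each meadow's on local scores for Bᵢ. Alternate with step 4 until stable, because scores and loadings depend on each other.
6. Record explained variance R(s) for s = 0–4. Maximize [R(s)−R(s−1)]/[R(s+1)−R(s)] to find where relaxing sharing stops paying. Inspect the curve too, since this ratio excludes both endpoints.
7. Report C after comparing restarts and neighboring splits, because reliability with five groups is unknown.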